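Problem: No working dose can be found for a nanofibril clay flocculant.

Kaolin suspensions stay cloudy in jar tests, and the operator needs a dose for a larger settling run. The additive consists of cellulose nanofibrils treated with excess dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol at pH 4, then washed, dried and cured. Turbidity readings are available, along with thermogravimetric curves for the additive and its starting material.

The likely cause is that the additive never became cationic. Washing can strip essentially all the silane from fibrils treated at pH 4, probably because it is still uncondensed. A hotter cure cannot fix reagent that is already gone, and a larger excess does not prevent the loss.

Overlay the thermal curves before running more jars. Retained silane adds losses near 230 and 470 °C. If both materials decompose in a single step around 350 °C, prepare the additive again with the bath at pH 8.

1. Disperse 33 g of 3 wt% fibril slurry, equivalent to one dry gram, in 133 mL methanol for half an hour under fume extraction.
2. Dilute 83 mL of silane solution, 42 wt% in methanol, with 333 mL water. Set the pH to 8 using dilute sodium hydroxide and mix for two hours at ambient temperature.
3. Add this to the slurry, correct any drift from pH 8, and keep it mixing for 24 hours without heat.
4. Spin down the solids, rinse them thoroughly with water and freeze-dry them.
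5. Heat at 110–150 °C for one to three hours. The best setting is unknown, so try mild conditions first.
6. Rinse a sample in ethanol. Release the batch only if the extra thermal losses remain and its zeta potential is positive while untreated fibrils read negative.
7. Redisperse some product for electron microscopy. Particles about 10 µm across, presumably condensed silane, are an expected side effect, and dried fibrils tend to stay clumped.

Now repeat the dose series with a no-additive blank and an untreated-fibril control. Poor dispersion may still limit settling, so positive charge alone does not establish a useful flocculant. Experience with this preparation is narrow, and oxidized fibrils or another silane need their own retention check.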